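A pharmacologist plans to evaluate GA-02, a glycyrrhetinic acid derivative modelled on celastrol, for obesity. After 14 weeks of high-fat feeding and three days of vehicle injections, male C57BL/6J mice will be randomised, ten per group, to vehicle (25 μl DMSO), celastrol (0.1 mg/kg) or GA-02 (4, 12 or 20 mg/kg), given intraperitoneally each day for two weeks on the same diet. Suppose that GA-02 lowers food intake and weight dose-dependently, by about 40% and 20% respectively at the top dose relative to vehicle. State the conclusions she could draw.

The comparison depends on what separates treated mice from controls besides GA-02. Diet, handling and DMSO volume are matched, and randomisation follows acclimation, so injection stress and solvent effects should largely cancel. They could not plausibly create a graded response reaching 20% when every group receives the same 25 μl.

One thing that would not cancel is malaise or peritoneal irritation caused by the compound itself, since a hydrophobic triterpenoid can precipitate as DMSO disperses. That could contribute to reduced feeding and would also rise with dose. Nothing described indicates illness, however, and it would alter the explanation for the weight loss without undoing the finding.

Body water could also differ, because glycyrrhetinic acid promotes sodium retention. Any such activity in the derivative would tend to hide weight loss. Moreover, a 40% cut from roughly 13 kcal daily saves about 70 kcal over two weeks, equivalent to roughly 8 to 10 g of adipose tissue. That matches a 20% difference in mice of around 45 g, so no large fluid shift is needed.

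She could conclude that intraperitoneal GA-02 dose-dependently reduces food intake and body weight over two weeks in diet-induced obese male mice, with reduced eating probably explaining most of the loss. This supports further development as an anti-obesity lead. It does not establish safety, selective fat loss or celastrol-like leptin sensitisation, and the single, much lower celastrol dose serves as a positive control without giving a potency ratio. Pair-feeding, body composition, taste-aversion testing and leptin-signalling-deficient mice would address the mechanism.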